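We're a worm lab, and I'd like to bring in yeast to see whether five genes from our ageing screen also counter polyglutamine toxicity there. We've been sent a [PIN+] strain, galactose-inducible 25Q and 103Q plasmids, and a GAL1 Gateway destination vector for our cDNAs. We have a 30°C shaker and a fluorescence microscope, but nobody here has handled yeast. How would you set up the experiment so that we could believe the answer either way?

I'd use a spot assay. Co-transform each cDNA with 25Q or 103Q using lithium acetate, after checking that the markers differ. Include empty vector, an unrelated GAL1-driven protein, and 103Q in cells cured of [PIN+] (three passages on 5 mM guanidine hydrochloride) to show full rescue. Maintain everything on selective glucose.

Grow four fresh transformants each overnight in selective 2% raffinose. Shift half of each culture into selective 2% galactose overnight, since a slow-acting suppressor may otherwise give only scattered colonies. Adjust both sets to OD600 0.5, and spot fivefold dilutions on selective glucose and 2% galactose. Photograph after two to four days at 30°C. First confirm that 103Q inhibits growth, 25Q doesn't, and pre-induced GAL1-HSP104, a known suppressor, rescues.

Believe a rescue if it repeatedly beats identically treated vector with 103Q still expressed. Check by blotting and microscopy, assuming a fluorescent tag. Check [PIN+] too, since your gene may act by removing this prion. Believe a negative only if it persists after pre-induction, and a tagged version of your worm protein is expressed and leaves 25Q cells healthy.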